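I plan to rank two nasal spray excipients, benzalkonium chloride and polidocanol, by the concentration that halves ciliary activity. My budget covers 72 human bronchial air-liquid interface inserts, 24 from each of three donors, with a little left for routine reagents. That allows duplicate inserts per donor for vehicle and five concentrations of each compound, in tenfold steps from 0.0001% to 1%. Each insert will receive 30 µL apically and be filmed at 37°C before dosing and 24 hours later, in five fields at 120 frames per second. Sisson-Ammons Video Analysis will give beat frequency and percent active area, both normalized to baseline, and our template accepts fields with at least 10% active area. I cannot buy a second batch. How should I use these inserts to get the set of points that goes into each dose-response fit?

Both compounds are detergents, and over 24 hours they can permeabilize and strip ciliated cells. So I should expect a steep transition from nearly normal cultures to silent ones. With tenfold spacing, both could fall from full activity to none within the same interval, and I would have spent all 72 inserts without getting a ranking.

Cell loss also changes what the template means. Would a stripped culture actually look silent to the software? It detects fluctuating brightness, which shed cells or moving debris might supply. Frequency comes from the same signal, so both numbers could look respectable over dead tissue and make a lethal dose seem mild.

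The reagent money should therefore go to resazurin and LDH assays on the filmed inserts themselves. I will sample the basolateral medium at 24 hours, record the videos, wash, and run resazurin. An insert with high LDH and less than half its donor's vehicle viability, a working cutoff fixed beforehand, stays out of both fits and is reported as cytotoxic. In living inserts, low active area is real impairment and stays in, with frequency fitted only where cilia visibly beat.

Since the transition may be steep, I will run the planned series singly first and use the remaining half of the batch for closer doses where tissue survives. The ranking will rest on those living cultures, and a compound that kills before halving their activity gets no ciliary midpoint.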